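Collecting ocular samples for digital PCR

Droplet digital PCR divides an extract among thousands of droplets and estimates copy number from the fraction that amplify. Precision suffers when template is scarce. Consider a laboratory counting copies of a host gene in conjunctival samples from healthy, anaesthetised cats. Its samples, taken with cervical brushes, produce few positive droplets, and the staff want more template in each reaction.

The telling detail is the large, stiff brush in a small conjunctival sac. Bristles loosen cells, but yield also depends on contact, retention and release. A small, soft flocked swab can supply about five times as much host DNA here, probably because it fits better and gives up its load more readily.

Switch to such a swab and, since products vary, confirm the gain. Assign the devices randomly to opposite eyes, process them identically, and divide swab copies by brush copies for each cat. The geometric mean of these ratios estimates the improvement.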